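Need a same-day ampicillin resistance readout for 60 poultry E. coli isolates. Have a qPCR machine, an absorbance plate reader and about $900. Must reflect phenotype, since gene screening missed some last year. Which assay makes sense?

I would run a shortened broth growth assay in your plate reader. Ampicillin-resistant E. coli usually separate clearly within four to six hours, whatever the mechanism, and supplies should cost well under $900.

1. Suspend fresh colonies to 0.5 McFarland and dilute 1:100 in warm cation-adjusted Mueller-Hinton broth.
2. Add 100 µL to 100 µL of broth containing fresh ampicillin, giving final concentrations of 0, 8 and 16 µg/mL. Duplicates fit on five plates.
3. Include broth blanks, susceptible ATCC 25922 and resistant ATCC 35218 on each plate.
4. Incubate at 35 to 37 °C with shaking and read OD600 hourly, removing fogged lids.
5. Score once the drug-free wells reach about 0.2 above blank. As starting cutoffs, under 10% of control growth at 8 µg/mL suggests susceptibility, and over 50% at 16 µg/mL suggests resistance.

Avoid calling results in the first three hours, because susceptible cells can elongate and add turbidity before lysing. Reread the plates next morning to catch slow growers, and check ambiguous isolates plus about ten clear ones by standard disk diffusion.

If your isolates are frozen, streak them the day before. If the reader is busy, 10 µg ampicillin disks on Mueller-Hinton agar give a provisional answer in six to eight hours.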